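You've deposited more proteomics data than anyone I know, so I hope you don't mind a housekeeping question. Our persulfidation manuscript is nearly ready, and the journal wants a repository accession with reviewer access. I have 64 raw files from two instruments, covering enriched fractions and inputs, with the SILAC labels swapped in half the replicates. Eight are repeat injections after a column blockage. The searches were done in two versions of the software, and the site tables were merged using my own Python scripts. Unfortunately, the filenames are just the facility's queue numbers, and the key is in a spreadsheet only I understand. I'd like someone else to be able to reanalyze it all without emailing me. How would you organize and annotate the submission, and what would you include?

I'd make one PRIDE submission, built around an SDRF-Proteomics file that replaces your spreadsheet. Keep the queue numbers as filenames, since renaming breaks the links to your search results.

Give the SDRF one row per file per SILAC channel, so 128 rows for duplex labeling. Record condition, label, biological replicate, technical replicate, instrument and enriched or input status. This makes the swaps explicit.

Alongside it, include:

- All 64 raw files, with the eight reinjections linked to their originals and marked as used or excluded.
- Both sets of search outputs, with exact software versions, parameter files, modification definitions and the FASTA.
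- The final site tables, with columns, filters and ratio direction defined.
- Your scripts and package versions, also archived on Zenodo for a DOI.
- A README tracing raw files through searches to figures, stating where swapped ratios are inverted and how duplicate sites are merged.

A partial submission is fine for native search outputs. Choose complete if you can export valid mzIdentML or mzTab with the associated spectra.

Validate the SDRF with sdrf-pipelines, then have a colleague rebuild one table using only the folder, as their questions will reveal what's missing. Submit a week or two early, keep the dataset private, and test the reviewer access before sending it to the journal with the PXD accession.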